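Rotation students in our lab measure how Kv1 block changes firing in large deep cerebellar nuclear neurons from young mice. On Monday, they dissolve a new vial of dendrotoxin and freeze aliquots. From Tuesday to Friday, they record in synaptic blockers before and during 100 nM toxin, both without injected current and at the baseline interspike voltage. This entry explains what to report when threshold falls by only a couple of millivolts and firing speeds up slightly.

1. Note the stock's age in your methods. Small responses raise concern when unverified dendrotoxin has spent more than about four weeks in the freezer, because it may have weakened. That boundary is only a loosely supported precaution, but yours was dissolved at most four days earlier. Proceed with the ordinary analysis, without repeating the recordings.

2. Calculate each cell's rate change from the sweeps without injected current, because holding current alters pacemaking. A rise of around 15 to 20 percent is normal for these neurons.

3. Take threshold from the sweeps at baseline interspike voltage, since depolarization would otherwise offset some of the fall. Align 50 or more spikes by their peaks in each condition, average them to reduce noise, and read the voltage where the slope reaches 10 V/s.

4. Show the paired values, mean difference and confidence interval, so readers can judge consistency and precision.

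5. Accept the effect at its measured size. Working toxin lowers threshold here by roughly 1.5 to 4 mV, so a couple of millivolts is what you should expect.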